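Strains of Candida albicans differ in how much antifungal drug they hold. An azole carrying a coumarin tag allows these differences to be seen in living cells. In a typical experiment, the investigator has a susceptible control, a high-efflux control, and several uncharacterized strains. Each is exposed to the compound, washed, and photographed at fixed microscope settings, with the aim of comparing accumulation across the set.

Two choices govern this measurement, and the more important is the medium. Starvation in PBS suits rhodamine 6G, but it can leave every strain unstained by a coumarin azole, as though all were resistant. Glucose does not remedy this. Grow a 1:50 dilution of overnight culture in YPAD for two hours, shaking at 30 °C, and deliver the compound into that same broth. Try 1 µM for two hours, adjusting to the least that clearly stains the susceptible control. Reserve PBS for washing and mounting.

The second choice is duration. A tagged azole retains antifungal activity and can eventually promote its own uptake. Follow the signal over time, ideally beside a less potent enantiomer, and compare strains before the two curves part.

Report mean cell intensity less mean background, averaged across independent experiments. Darkness is informative only when the susceptible control stains in the same run, usually in an endoplasmic reticulum pattern.

A need for growth and damage to membranes are likely but untested explanations for these effects. With another tag or species, first try both controls in PBS, PBS plus glucose, and YPAD.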